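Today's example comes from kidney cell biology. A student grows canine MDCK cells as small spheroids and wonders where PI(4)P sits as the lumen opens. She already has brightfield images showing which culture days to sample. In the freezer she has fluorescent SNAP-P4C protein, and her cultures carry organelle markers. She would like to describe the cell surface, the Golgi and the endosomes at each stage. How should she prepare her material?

She should give every spheroid the same preparation. Some of you will want digitonin for the Golgi and saponin for the surface, but that rule belongs to antibodies. Her recombinant probe can show all three pools in one cell. Dividing the material would prevent her from asking whether a cell with a bright surface also has a dim Golgi.

We do not know why the reagents differ, so she should begin with the whole recipe. She warms 4% paraformaldehyde and 0.2% glutaraldehyde in PBS to 37°C, adds it, and waits 20 minutes at room temperature. After two rinses, she quenches for 20 minutes with 50 mM ammonium chloride in PBS.

Now everything goes onto ice. She washes with cold buffer made of 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂ at pH 7.2. Then comes the step to underline: one incubation of 45–60 minutes, still on ice, in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. Three cold washes follow. She post-fixes in 2% paraformaldehyde, ten minutes on ice and ten at room temperature, then quenches, rinses and mounts.

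Should she trust it straight away? The stain works in spheroids, but the evidence for seeing all pools together is largely qualitative and from HeLa cells. She therefore checks each pool against its marker and gives separate cultures an inhibitor at 100 nM for 30 minutes. GSK-A1 should chiefly dim the surface, PI4KIIIβ-IN-10 the Golgi, and PI-273 the endosomes and some Golgi. She also images weak GFP-P4C expressers alive and after staining to check preservation, avoiding strong expressers because their lipid is already occupied.

Finally, remember that the probe sees only free lipid. A dark membrane may still contain PI(4)P, and a glowing nucleus is probably nonspecific.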